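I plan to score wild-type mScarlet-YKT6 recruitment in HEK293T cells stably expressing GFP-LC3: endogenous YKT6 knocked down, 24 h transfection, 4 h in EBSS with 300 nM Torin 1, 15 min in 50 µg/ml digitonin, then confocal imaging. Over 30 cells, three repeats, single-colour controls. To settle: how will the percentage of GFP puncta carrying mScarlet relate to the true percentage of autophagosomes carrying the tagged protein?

LC3 is coupled to lipid on autophagic membranes, so that pool stays in place when digitonin opens the cholesterol-rich plasma membrane and the cytosol drains out. YKT6 is largely soluble, with an active fraction held on membranes by its C-terminal lipid anchors. Permeabilisation therefore removes the haze in both channels and reveals the bound protein. The knockdown reduces competition from untagged YKT6, and the single-colour controls allow thresholds to be set above bleed-through.

Could the green puncta that remain be aggregates of GFP-LC3? These would resist extraction too, lowering the score if they lacked mScarlet or raising it if they trapped it. To shift the result much, however, they would have to make up a sizeable share of all puncta. GFP-LC3 aggregation is mainly a problem of strong transient overexpression, and here the marker is stably expressed. Only the YKT6 construct is transfected, and it carries a monomeric tag. Four hours of starvation with Torin 1 should also produce many real autophagic structures, roughly tens per cell. As a rough illustration, if two of thirty puncta were unlabelled aggregates, a true value of 50% would read as 47%, which is probably within the variation between repeats. Digitonin at this dose largely spares internal membranes, so there is little reason to expect it to create new puncta.

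The percentage of GFP puncta carrying mScarlet should therefore be a good estimate of the percentage of autophagosomes carrying the tagged protein, within the usual limits of confocal detection. Pick puncta in the green channel first, apply the same mScarlet threshold throughout, and calculate a percentage for each transfected cell. Report the mean and spread of the three repeats.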